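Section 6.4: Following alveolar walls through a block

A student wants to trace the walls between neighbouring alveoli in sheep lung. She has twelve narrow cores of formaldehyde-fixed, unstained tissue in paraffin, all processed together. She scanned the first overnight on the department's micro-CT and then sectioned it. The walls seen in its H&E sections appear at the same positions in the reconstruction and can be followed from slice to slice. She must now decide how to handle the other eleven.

Scan the remaining cores in wax with the same settings. Protein and paraffin differ little in density, so laboratory scans sometimes lack detail, particularly in liver. When narrow cores, long exposures, drift correction and phase retrieval all fall short, freeze-drying fixed liver reveals its anatomy and permits later histology, at a cost of up to roughly 70% of its volume. Here, the first core already shows the required walls, confirmed by H&E, so drying is unnecessary. Results vary among laboratories, so repeat that check whenever the scanner or tissue changes.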